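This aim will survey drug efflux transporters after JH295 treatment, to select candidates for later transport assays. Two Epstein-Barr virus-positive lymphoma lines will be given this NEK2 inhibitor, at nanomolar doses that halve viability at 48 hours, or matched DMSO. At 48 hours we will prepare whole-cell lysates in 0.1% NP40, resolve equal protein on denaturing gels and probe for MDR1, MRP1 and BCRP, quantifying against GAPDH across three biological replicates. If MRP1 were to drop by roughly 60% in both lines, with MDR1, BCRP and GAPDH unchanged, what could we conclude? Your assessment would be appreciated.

The lysates will come from cultures that have lost half their viability, so the first question is whether a weaker band could simply reflect dying cells losing protein. For that to explain the result, the loss would have to show up broadly. Equal protein loading corrects for the smaller amount of material, and GAPDH is unchanged. More tellingly, MDR1 and BCRP are also unchanged. Both are multipass membrane proteins extracted from the same samples, so general degradation or poorer membrane recovery in this mild detergent should have weakened them too. General protein loss is therefore a poor explanation for a 60% fall confined to MRP1.

A change of that size is well within what a quantitative western blot can resolve, and consistency across three biological replicates and two lines would make it convincing. The aim is to choose candidates, so it does not need to establish how the protein is lost or whether NEK2 inhibition is directly responsible. The effect on efflux is appropriately left to the planned transport assays.

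The design is adequate for its purpose. We could conclude that 48 hours of JH295 at these doses selectively lowers MRP1 protein, among the three transporters surveyed, to about 40% of the control level in both lymphoma lines. MRP1 would be the clear candidate to take forward.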